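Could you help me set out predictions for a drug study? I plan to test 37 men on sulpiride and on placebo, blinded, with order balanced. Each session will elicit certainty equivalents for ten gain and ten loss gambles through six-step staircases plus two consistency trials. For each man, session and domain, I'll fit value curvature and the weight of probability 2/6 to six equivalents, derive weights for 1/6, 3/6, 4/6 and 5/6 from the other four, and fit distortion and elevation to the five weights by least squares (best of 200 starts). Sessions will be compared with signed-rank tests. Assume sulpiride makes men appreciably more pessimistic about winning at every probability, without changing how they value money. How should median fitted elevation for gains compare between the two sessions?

A certainty equivalent reflects both the value of the money and the weight given to its probability. Your six gambles at 2/6 separate these by varying the amounts at a fixed probability, and the other four then trace the rest of the weighting curve. Elevation describes that curve's overall height, so pessimism at every probability lowers the equivalents, the derived weights and the fitted elevation.

Ten measurements do make individual estimates noisy, and any first-stage error in curvature carries into all five weights. To overturn the comparison, though, that error would have to differ systematically between sessions or swamp the effect. The same procedure is used twice in each man, order is balanced and true curvature is unchanged, so it should mainly add scatter. An appreciable shift shared across 37 paired comparisons should survive that, even if some men's estimates move the wrong way.

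Median elevation for gains should therefore be lower on sulpiride than on placebo, with mostly negative drug-minus-placebo differences in the signed-rank test and little systematic change in value curvature.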